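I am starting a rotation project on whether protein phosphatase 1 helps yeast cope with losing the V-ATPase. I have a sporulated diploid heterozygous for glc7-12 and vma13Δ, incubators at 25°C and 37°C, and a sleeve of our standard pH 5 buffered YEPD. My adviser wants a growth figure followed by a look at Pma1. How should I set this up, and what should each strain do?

Plan on the glc7-12 single mutant growing at 37°C on those plates. You might expect a conditional allele of an essential gene to fail on any rich medium, but pH 5 buffered YEPD suppresses this one. Very poor growth should appear in the double mutant.

1. Dissect at 25°C on YEPD buffered to pH 5 with 50 mM potassium succinate and phosphate. Keep independent spores of all four genotypes. Identify glc7-12 by sequencing, since warm pH 5 plates would let single mutants pass as wild type. Confirm vma13Δ by poor growth at pH 7.5.

2. Find out what is restrictive in your hands. Spot wild type and glc7-12 on buffered and unbuffered YEPD at both temperatures. Suppression shows as mutant growth at 37°C on the buffered plate alone. If both warm plates support it, verify the strain and the temperature.

3. Spot matched dilutions of all four genotypes on shared pH 5 plates. At 25°C, expect the double mutant to resemble vma13Δ. At 37°C, expect it to be much weaker than either single mutant.

4. Estimate fitness relative to wild type on each plate, and compare the double mutant with the product of the singles. A consistent deficit across spores supports an interaction. You can see it only because glc7-12 itself grows.

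5. Examine Pma1 separately, as growth does not report on every phosphatase function. Move the double mutant and vma13Δ to 37°C for two hours in pH 5 medium. Look for lost Pma1 ubiquitination and more surface Pma1 in the double mutant, and use FM 4-64 uptake to check that endocytosis still works.

Keep step 2 in your figure, because support for the suppression is qualitative and backgrounds may differ. Attribute the effect to the medium. To credit acidity itself, you would need to vary pH at matched salt concentration.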